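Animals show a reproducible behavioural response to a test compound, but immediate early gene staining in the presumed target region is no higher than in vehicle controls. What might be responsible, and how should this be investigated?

Most likely the compound acts without inducing that gene, since immediate early genes report only some kinds of activation. In rough order of likelihood, I would consider the following.

1. The marker does not suit the mechanism. Inhibition, presynaptic modulation and modest firing changes can leave Fos unchanged. So can Gs signalling in some cells, such as AgRP neurons, where it can phosphorylate CREB and drive feeding without detectable Fos induction. Try pCREB or pERK at 10 to 30 minutes, or test suspected inhibition against a stimulus that raises Fos.
2. The responding cells are diluted in a regional count. Co-label for the receptor or cell type and count within that population.
3. The timing is wrong. Fos mRNA peaks around 30 minutes after activation and protein at 60 to 120 minutes, so sample relative to behavioural onset.
4. The assay is masking the effect. High vehicle counts call for several days of habituation to injection, while a weak positive control calls for checking fixation and antibody.
5. The compound acts elsewhere, including peripherally. Survey other regions that express the receptor.

Start with spare sections, co-labelling them alongside known positive tissue and inspecting vehicle counts, which addresses the second and fourth possibilities without new animals. Then run a small time course with an alternative marker.

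If staining remains flat, use photometry or electrophysiology. The decisive test of location is whether local infusion reproduces the behaviour and local antagonism or receptor deletion blocks it.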